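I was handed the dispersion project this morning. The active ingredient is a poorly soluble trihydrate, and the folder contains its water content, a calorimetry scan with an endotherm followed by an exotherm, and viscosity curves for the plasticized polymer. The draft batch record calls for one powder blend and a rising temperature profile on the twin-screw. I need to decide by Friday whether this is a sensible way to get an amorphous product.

If those peaks mean water loss and then recrystallization, I have a short disordered interval to work with. Will the polymer be fluid by then? With one blend warming from cold, it may well not be, and I would end up kneading anhydrous crystals.

I'll rewrite the record so that polymer and plasticizer melt upstream by themselves. Then I'll cool them to where the drug dehydrates but stays below recrystallization, and confirm that with a melt probe. The viscosity curves need to show about 1,000–10,000 Pa·s there, or I must adjust the plasticizer.

The trihydrate gets its own feeder, with a 90° kneading block right after its port so that it disperses as it dries. Its rate will be dry throughput × drug fraction / (1 − water fraction). I mustn't predry it, because that could create seeds.

I can't assume that a method shown for a single formulation carries over. I'll start at low loading, run the anhydrous form the same way, and search both for crystals by polarized light microscopy.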